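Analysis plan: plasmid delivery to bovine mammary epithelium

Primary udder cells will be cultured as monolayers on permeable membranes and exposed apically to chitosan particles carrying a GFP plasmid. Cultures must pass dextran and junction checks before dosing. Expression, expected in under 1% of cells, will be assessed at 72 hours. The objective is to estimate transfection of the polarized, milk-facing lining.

Because acceptance checks cannot detect unpolarized cells above an intact barrier, pooled or top-layer counts could inflate this estimate. Each positive will therefore be classified in orthogonal confocal sections as integrated (sharing its neighbors' junctional belt), overlying (above that belt) or ambiguous. The endpoint will be 100 × integrated positives / all integrated cells, with other classes tabulated separately.

Expulsion after transfection could lower this endpoint. Overlying positives will not be designated artifacts until their origin has been assessed using overlying counts on unexposed membranes, 24- and 48-hour imaging, and shed cells in apical washes.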